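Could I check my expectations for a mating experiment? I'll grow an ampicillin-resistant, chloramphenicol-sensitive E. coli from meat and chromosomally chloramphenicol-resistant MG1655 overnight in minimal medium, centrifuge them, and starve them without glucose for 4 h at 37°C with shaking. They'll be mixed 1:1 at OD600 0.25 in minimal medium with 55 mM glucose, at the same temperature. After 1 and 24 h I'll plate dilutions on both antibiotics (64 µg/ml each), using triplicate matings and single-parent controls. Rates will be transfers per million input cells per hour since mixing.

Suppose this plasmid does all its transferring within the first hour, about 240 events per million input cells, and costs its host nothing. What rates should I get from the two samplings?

Dividing 240 events by the elapsed time gives 240 per million per hour at 1 h and 10 at 24 h. That assumes each colony represents one transfer, whereas plates count transconjugants and all their descendants.

The important difference between the samplings is therefore growth. After starvation, the first hour allows a lag and at most a fraction of a doubling. Over 24 h, however, 55 mM glucose, about 1%, can take the culture from OD600 0.25 to roughly 2 to 4, depending on aeration and buffering. Transconjugants bearing a cost-free plasmid should multiply along with the recipients, roughly eight to sixteenfold. This does not cancel, because the denominator remains the input count, and single-parent controls cannot reveal it.

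Death or competition could offset that increase, but would have to remove about 90% of the expected transconjugants to restore a rate of 10. Ordinary stationary-phase losses within a day are unlikely to do so, although a faster-growing meat isolate could reduce MG1655's share.

The 1 h sample should give about 240 per million per hour, perhaps slightly more. The 24 h sample should contain roughly 2,000 to 4,000 transconjugants per million input cells, giving an apparent rate of roughly 80 to 160, rather than 10, despite no further transfer. The early sample is the one to use for the transfer rate. Counting recipients on chloramphenicol alone at mixing and at both samplings allows correction for growth, and transconjugants per recipient should stay approximately constant.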